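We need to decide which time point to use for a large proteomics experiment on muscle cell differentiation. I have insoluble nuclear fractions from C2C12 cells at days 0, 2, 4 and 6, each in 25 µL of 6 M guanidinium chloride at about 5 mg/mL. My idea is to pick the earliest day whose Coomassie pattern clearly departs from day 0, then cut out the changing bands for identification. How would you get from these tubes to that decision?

Your choice depends on comparable lanes, and a routine run could mislead you because guanidinium precipitates SDS and impairs stacking. You need not commit these small samples to cleanup, though.

Add 25 µL of water to every tube, making them all 3 M. Take equal protein amounts, add one part 5× Laemmli buffer to four parts extract, boil, and transfer straight to a Laemmli gel. Keep it at 80 V until precipitate is visible in the wells and the tracking dye has passed into the stack. Do not abandon the gel, as enough protein has probably entered by then. Stop the current, flush the wells clear, swap the gel compartment's buffer for fresh, and carry on through staining.

If lanes are evenly wide and well resolved, choose the earliest clearly altered day and excise its changing bands alongside the matching day 0 regions. Confirm the choice with independent cultures. The approach is only lightly tested, so look for artifacts by running reference proteins with and without guanidinium, well away from each other.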